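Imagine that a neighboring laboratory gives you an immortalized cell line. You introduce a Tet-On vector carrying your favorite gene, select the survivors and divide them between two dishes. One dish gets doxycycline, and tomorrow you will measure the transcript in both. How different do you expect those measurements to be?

You cannot answer until you look up how the cells were immortalized. Some lines, including HGrC1, retain the Tet-Off activator tTA. It runs your promoter in the untreated dish, while your vector's rtTA runs it in the treated dish. Both dishes should then express strongly, and the familiar 10- to 100-fold difference probably disappears, although you must measure that.

So read the derivation, and give parental cells a Tet-responsive reporter without rtTA. If it shines until you add doxycycline, treat your vector as constitutive or choose an unrelated switch.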